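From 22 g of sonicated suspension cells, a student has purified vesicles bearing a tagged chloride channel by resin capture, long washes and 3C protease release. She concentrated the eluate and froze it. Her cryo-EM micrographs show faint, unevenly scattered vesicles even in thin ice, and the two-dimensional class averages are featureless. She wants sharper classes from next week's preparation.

1. Most people would first wash longer or concentrate further. Why might both fail?

Washing precedes protease addition, and concentrating enriches retained contaminants too. This smaller material probably obscures the channel.

2. What should she change?

She should run the eluate over Superose 6, then concentrate and immediately freeze the void fractions.

3. How can that help if the vesicles remain unsorted?

They outrun everything that enters the beads, which can give much clearer, better-distributed particles. Evidence is limited, so she should check against equally concentrated pre-column vesicles in comparable ice.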